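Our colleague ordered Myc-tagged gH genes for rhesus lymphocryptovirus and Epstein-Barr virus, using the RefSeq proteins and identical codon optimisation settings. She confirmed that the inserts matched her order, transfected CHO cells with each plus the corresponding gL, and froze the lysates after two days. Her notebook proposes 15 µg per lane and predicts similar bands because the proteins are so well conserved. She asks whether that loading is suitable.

Rebuild the rhesus construct from the independently resequenced genome of the same strain before settling on loading. With the present lysates, she should expect a much weaker rhesus band.

The original RefSeq gene contains three surplus bases around codon 614, most likely an assembly error. It still encodes a full-length protein, but a cysteine is lost, a proline appears and expression is severely impaired. Matching the insert to her order could not detect this, and loading extra lysate would only show more defective protein.

She should align the reference and resequenced proteins with several homologues, inspect every disagreement and examine the native DNA around the gap. Once reads and conservation support the replacement, she should change that segment alone.

Next, she should express both rhesus versions and Epstein-Barr virus gH with their gL partners. Loading 15, 7.5 and 3.75 µg of each lets her compare unsaturated bands normalised to total protein. Recovery would implicate the segment, although its size must be measured. If expression stays low, she should check transfection, gL and solubility before concluding that the species differ.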